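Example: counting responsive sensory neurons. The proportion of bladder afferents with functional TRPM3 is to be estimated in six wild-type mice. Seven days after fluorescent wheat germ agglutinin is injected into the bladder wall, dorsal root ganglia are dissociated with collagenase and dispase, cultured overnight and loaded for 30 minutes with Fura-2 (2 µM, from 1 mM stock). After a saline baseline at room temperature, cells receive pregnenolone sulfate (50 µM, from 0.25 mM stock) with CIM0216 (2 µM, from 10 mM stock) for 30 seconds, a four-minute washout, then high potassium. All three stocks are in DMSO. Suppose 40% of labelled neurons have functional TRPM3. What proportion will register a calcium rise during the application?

Let's work out what actually reaches the cells. Fura-2 goes from 1 mM to 2 µM, giving 0.2% DMSO during loading. CIM0216 goes from 10 mM to 2 µM, giving 0.02%. Pregnenolone sulfate goes from 0.25 mM, which is 250 µM, to 50 µM. That is only a fivefold dilution, so our stimulus contains 20% DMSO.

How much does that matter? We normally keep DMSO to a few tenths of a percent. Here we have roughly 2.8 M, against saline of about 0.3 osmolar. Within seconds, it will draw water from the cells and disturb their membranes, allowing calcium entry and release from stores without any need for TRPM3. It can also distort the Fura-2 signal. On washout, cells that have taken up DMSO will swell, and some may not recover for the potassium test. Excluding those won't rescue the count, because the survivors received the same solvent shock.

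We might also ask whether the agonists themselves act off target. Pregnenolone sulfate does have other targets, but these are ordinary concentrations for activating TRPM3. In a properly diluted solution, we would expect such effects to add at most a small minority of responders, whereas the solvent acts on every neuron.

So we should expect most labelled neurons, plausibly close to 100%, to register a rise, far above the true 40%. The exact fraction depends on the threshold and the extent of damage, and it would not measure TRPM3 prevalence. We should first check whether the stock concentration is a misprint for 0.25 M. If it is correct, we remake it at 50–100 mM, bringing total DMSO to about 0.07–0.12%. We then include a matched vehicle application and confirm the responses with a TRPM3 blocker such as isosakuranetin. Under those conditions, we should count close to 40%.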